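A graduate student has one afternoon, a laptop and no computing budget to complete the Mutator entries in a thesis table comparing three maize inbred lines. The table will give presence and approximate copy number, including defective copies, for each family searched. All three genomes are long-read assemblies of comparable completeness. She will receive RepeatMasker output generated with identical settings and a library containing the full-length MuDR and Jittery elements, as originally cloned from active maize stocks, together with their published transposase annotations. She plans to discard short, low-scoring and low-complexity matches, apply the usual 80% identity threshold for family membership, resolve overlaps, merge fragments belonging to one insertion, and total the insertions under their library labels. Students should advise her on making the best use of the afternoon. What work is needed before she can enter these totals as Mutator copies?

A RepeatMasker label means that a stretch of genome resembles some part of a library entry, so the totals depend on what those entries contain. This matters for Mutator because many of its relatives carry captured pieces of host genes. A library built from such elements could count ordinary genes as transposons, and an automatically assembled entry might include an unrelated nested insertion. Here, however, the entries are MuDR and Jittery as cloned from active stocks, with their transposases annotated. There is little reason to suspect either passenger DNA or mistaken identity.

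The transposase sequences could also attract matches from host genes, since plants have domesticated Mutator transposases, giving rise to genes such as the FAR1 and MUSTANG groups. Those relationships are ancient, though, and are seen mainly at the protein level. Such genes are very unlikely to pass an 80% nucleotide identity threshold once short and weak matches are removed.

The terminal inverted repeats will find something further. Nonautonomous Mu elements share their ends with MuDR while carrying different interiors, so some will appear under its label. That would mislead in a table of autonomous elements, but her table explicitly includes defective copies. For the same reason, demanding an intact transposase at every locus would discard copies she means to count. Two ends of one element could be counted twice, but her merging of fragments into insertions already addresses that.

Could the comparison between lines be unfair? Repeats can collapse in poor assemblies, and search settings alter counts, but these are comparably complete long-read assemblies searched identically. Distant Mutator families will be missed, yet she claims numbers only for the families searched. A few ambiguous or badly decayed insertions should fall within what a reader understands by approximate copy number.

We can therefore be quite confident that no further validation is needed. She should spend the afternoon filtering, resolving overlaps, merging and counting as planned, then enter the totals as approximate copy numbers for the MuDR and Jittery families.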